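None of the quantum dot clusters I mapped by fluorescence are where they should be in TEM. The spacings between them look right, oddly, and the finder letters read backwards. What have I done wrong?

Your two images are almost certainly mirror images, which is exactly what backwards letters and correct spacings indicate. Either the grid went into the TEM the other way up, or one instrument's optics or camera flips the image. This is routine, and your data should be fine.

Flip a copy of the fluorescence map horizontally in Fiji (under Image, then Transform), and rotate it until the finder letters match the TEM view. Flip only once, since flipping both ways just gives a 180° rotation. Then pick six or so well-spread clusters or grid features in BigWarp and fit an affine transform, which takes care of scale and the remaining rotation. Check it against a few clusters you didn't use in the fit. If those miss, look for a mispaired landmark and confirm that you are in the same square. Some TEMs also rotate the image when you change magnification.

Next time, note which way the film side faces in each instrument, and start by imaging an asymmetric character such as F or R in both. Bring normal and mirrored copies of the map to the TEM, so you can navigate whichever way the grid lands.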